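Two different things can give the same reading on a single scale, and the familiar one gets the credit. That links today's reading.

A protein with six subunits can emerge from a sizing column where four should, apparently confirming a crystal structure. Shape and dissociation affect elution as well as mass, so it takes another kind of measurement to count the subunits.

Likewise, an oligonucleotide drug bearing a fatty acid travels through a column with albumin-sized plasma material. Take albumin away and the peak can stay put, perhaps because other proteins of similar size carry it.

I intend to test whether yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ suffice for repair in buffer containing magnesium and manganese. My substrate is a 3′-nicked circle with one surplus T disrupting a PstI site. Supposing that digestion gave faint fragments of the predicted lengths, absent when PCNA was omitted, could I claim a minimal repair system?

Predicted lengths are as tempting as that crystal structure, and no more conclusive. PstI nicks the insertion-free strand without any repair, so an adjacent Mlh1-Pms1 nick in the other strand gives matching fragments. PCNA activates the endonuclease, so omitting it should erase those too. My whole faint signal might be breakage.

Remeasuring size won't help me, but the albumin approach of removing the favourite explanation should. I'll withhold polymerase alone, leave Msh2-Msh6 and the remaining nicking machinery in place, and claim only the excess over that tube. Leaving out Msh2-Msh6 can boost polymerase δ strand displacement and overstate background, so I won't subtract that value. My test of mispair dependence will be Msh2-Msh6(F337A), which fails at mispair binding while still suppressing displacement.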